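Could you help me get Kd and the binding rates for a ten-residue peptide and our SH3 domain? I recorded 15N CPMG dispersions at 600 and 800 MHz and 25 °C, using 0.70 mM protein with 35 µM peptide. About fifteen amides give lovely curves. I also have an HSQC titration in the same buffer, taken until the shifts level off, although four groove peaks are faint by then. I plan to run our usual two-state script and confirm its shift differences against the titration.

Take the bound population from your titration, and let the bound state have its own R2. Those four faint peaks are the reason. Even a short, weak binder can exchange among bound conformations, raising the bound R2 far beyond what its mass suggests. A script that assumes equal R2 values compensates by lowering the bound population, pB, which can inflate Kd about tenfold. The shift differences can still come out right, so your proposed check would miss this.

First, inspect the last titration points, allowing for leftover free-bound broadening. Peaks that remain too weak, or need very large bound R2 values in lineshape fits, suggest motion within the complex. Recovery on warming supports that reading.

Second, determine Kd at 25 °C from fast-exchanging peaks or full lineshape analysis.

Third, calculate pB = [S − √(S² − 4PL)]/(2P), where S = P + L + Kd. Your total site concentration P is 700 µM, and your total peptide concentration L is 35 µM.

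Fourth, hold pB fixed and fit both fields with the Bloch-McConnell equations. Float separate free and bound R2 values for each residue and field, one shared kex, and one |Δω| in ppm per residue.

Fifth, calculate koff = (1 − pB)kex and kon = koff/Kd, refitting across the uncertainties in Kd and both concentrations.

Finally, run your usual script and compare its Kd, (1 − pB)(L/pB − P), with the titration value. The constrained model should fit at least as well, retain the shift agreement, and put large bound R2 values on the faint groove residues. Expect χ² to improve only slightly. Its match to the titration Kd is imposed and proves nothing.

Report both koff values, since theory suggests that the conventional kex absorbs the R2 difference. The evidence for this bias is narrow, so let your own Kd comparison show how much it matters here.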